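Dear Ines,

About 400 µm into an anaesthetised adult rat's sensory cortex, slow brain waves flip polarity. Look there in a two-week-old pup and you will be much too shallow, because its middle-layer synaptic currents are immature and a deeper source dominates.

Similarly, a dose of the respiration blocker BAY 87-2243 that fully inhibits human cancer cells leaves mouse melanoma cells still respiring, possibly because the binding site differs. Both numbers describe the subjects they came from, and make newcomers seem more like those subjects than they are.

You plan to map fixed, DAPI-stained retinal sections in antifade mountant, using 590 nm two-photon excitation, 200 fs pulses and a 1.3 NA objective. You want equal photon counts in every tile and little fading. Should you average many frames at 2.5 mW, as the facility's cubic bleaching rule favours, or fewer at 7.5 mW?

That rule was learned on other dyes, so it carries their steep response to power, just as the landmark carries adult wiring. It predicts 27 times faster fading and triple the bleaching per tile. If DAPI responds more gently, you would spend hours avoiding a penalty that isn't there.

DAPI does respond more gently, for reasons unknown. Under your conditions its bleaching exponent is above 1 but at most 2, and its signal exponent is about 1.7. Tripling power should fade it 3–9 times faster while needing up to 6.5 times fewer frames, leaving bleaching per tile roughly unchanged.

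I would take 7.5 mW. The evidence is slim, and saturation begins near 7 mW, so first record fresh fields at 2.5, 5 and 7.5 mW. Divide fading rate by signal per frame, and keep the fastest setting whose ratio you can accept.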